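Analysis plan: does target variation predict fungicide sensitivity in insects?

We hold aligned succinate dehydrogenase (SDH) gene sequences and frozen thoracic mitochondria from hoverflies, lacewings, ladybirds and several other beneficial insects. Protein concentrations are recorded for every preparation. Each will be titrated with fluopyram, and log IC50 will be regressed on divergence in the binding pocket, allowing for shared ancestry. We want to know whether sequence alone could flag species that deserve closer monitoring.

A hasty regression could credit the binding pocket with differences created in the cuvette. Assays supplied with decylubiquinone weaken apparent inhibition: under simple competition, IC50 = Ki × (1 + [Q]/Km), and Km may vary among insects. Loading equal protein adds another confounder, because IC50 depends on the activity present.

The response variable will therefore be obtained as follows.

1. We will match uninhibited SDH activity across species and hold DMSO constant.
2. With no quinone added, we will follow reduction of 40 µM cytochrome c at 550 nm, using 10 mM succinate in phosphate buffer containing cyanide and rotenone.
3. Malonate-resistant rates will be subtracted, and the fraction of vehicle activity fitted to 1/(1 + ([I]/IC50)^h), where h is the slope.
4. A parallel titration will substitute 20 mM glycerol-3-phosphate, which reaches complex III through native quinone without SDH.

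Only species with a much higher IC50 in step 4 will enter the main regression. The others will be reported separately, since their inhibition cannot be assigned to SDH alone. Any association will concern mitochondrial sensitivity, leaving whole-insect toxicity untested.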